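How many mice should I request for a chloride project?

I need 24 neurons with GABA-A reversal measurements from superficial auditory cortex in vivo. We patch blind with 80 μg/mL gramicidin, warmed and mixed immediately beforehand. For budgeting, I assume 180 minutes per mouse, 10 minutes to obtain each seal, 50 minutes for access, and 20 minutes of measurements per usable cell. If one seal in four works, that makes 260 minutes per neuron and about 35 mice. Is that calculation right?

The arithmetic holds, but the 50-minute allowance inflates your request. That is slice timing. Your preparation should deliver usable access within about 10 minutes, and a patch whose series resistance still exceeds 100 MΩ reportedly will not be rescued by waiting.

Write that into the procedure. Count from the gigaseal, check resistance at least once a minute, and measure once it is steady below 100 MΩ. If it is above that at 10 minutes, withdraw and try again, saving 40 minutes per failure.

Then budget with this formula:

Minutes per neuron = (sealing time + access time) / success fraction + measurement time.

Your assumptions now give (10 + 10) / 0.25 + 20 = 100 minutes. For 24 neurons, that means 2,400 minutes, or about 14 mice. Add a margin for lost preparations, and make sure you have enough independent animals for your statistics.

Support for the cutoff is thin, and your success fraction is a guess. Keep resistance curves for every initial attempt, and revisit the budget if good patches tend to arrive just before time runs out.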